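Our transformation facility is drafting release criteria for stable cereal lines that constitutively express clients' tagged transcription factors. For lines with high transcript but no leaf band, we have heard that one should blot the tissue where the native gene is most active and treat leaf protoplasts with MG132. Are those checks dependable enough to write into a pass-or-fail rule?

Without them, you can reject lines that make the protein. Wheat carrying HA-tagged PLATZ1 fails a blot of expanded seedling leaves, in part through proteasome activity, but passes on untreated shoot apices with nodes or newly elongating stems. MG132 also brings out the band in its leaf protoplasts.

Both checks work for that protein. A client's factor might accumulate somewhere unexpected or respond poorly to the inhibitor, so a positive result carries more weight than a negative one.

For each new construct, blot equal total protein from leaves and the tissue of peak native expression, with matching nontransgenic samples and a positive control. Specify a tissue that works, at a fixed stage, as the release sample. For blank leaves, expose the stable line's protoplasts to 50 µM MG132 or DMSO alone, sampling at zero, two and four hours. Accept no transient assay in its place.

Release lines with a specific band in untreated tissue, naming that tissue. Report inhibitor-dependent bands as such, and consider rejecting a transcript-rich line only after both checks are negative.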